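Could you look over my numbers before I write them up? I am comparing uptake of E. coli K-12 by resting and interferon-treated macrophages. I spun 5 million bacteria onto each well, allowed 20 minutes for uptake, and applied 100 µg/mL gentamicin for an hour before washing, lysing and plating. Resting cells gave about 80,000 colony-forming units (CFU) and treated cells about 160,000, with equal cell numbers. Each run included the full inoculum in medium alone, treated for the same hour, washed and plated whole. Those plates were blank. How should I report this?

Keep your protocol and report the difference. Percent recovery is 100 × recovered CFU / input CFU, which gives 1.6% for resting cells and 3.2% for treated cells.

Counts like these become misleading when enough bacteria survive outside the cells to rival the number inside. That is a concern with Bordetella bronchiseptica, for example, where recovery can be around 0.01% and a half-hour treatment can require about 1 mg/mL gentamicin. Your blank plates settle that question. Your dose and exposure clear the entire inoculum, while your wells yield tens of thousands of CFU, so there is no reason to use more drug. The spin can also stay, since K-12 lacks the contact-dependent cytotoxicity that makes centrifugation risky with some bacteria.

Calculate recovery for each well using that day's input, and average the replicate wells within each run. Then plot the treated-to-resting ratio for each independent run and give a confidence interval. Describe the result as roughly twice as many viable intracellular bacteria in treated macrophages at the time of lysis.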